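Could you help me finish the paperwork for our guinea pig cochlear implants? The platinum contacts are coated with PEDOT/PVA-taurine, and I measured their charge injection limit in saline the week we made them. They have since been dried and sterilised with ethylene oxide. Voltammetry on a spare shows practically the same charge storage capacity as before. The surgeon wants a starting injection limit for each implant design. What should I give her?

Give her a new measurement. Drying and ethylene oxide probably lowered the injection limit, and storage capacity can look normal despite that loss. Evidence is too sparse to supply a correction factor.

Fully rehydrate sterilised, aerated spares in buffered saline. Apply charge-balanced biphasic pulses at a fixed phase width, raising the current until the voltage ending the cathodic phase, minus the immediate access voltage, reaches −0.6 V against Ag/AgCl. Multiply that current by phase width and divide by geometric area. Report this as the pre-implant baseline, and recheck polarisation in the cochlea.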